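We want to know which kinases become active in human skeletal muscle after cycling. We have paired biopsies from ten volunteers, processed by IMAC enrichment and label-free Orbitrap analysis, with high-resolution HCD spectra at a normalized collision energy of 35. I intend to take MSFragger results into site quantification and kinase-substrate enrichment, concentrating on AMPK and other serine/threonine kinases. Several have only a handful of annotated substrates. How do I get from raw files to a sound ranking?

Phosphoserine and phosphothreonine lose most of their phosphate under HCD this energetic. A search that expects it to stay attached overlooks usable spectra, and a kinase with few known substrates can then drop out of your ranking.

Represent phosphate solely by labile mass offsets. This should bring about a third more spectrum matches than variable modifications, and around a seventh more than using both. The combination is competitive near an energy of 25, but at 35 its intact-phosphate candidates contribute little.

1. Take phosphate off the variable modification list, making no exception for peptides with several sites.
2. Select labile mode and restrict offsets of 0, 79.96633, 159.93266 and 239.89899 to S, T and Y.
3. Apply delta mass localization with a −18.01056 fragment remainder, which accounts for departed phosphoric acid.
4. Specify no diagnostic or peptide remainder ions. Leave neutral loss removal enabled, because simple dehydration produces the same shift.
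5. Export mass shifts as variable modifications and use Percolator, filtering to a 1% false discovery rate.
6. Run PTMProphet in lability mode, since a summed offset does not tell you where each phosphate sat. Exclude the phosphoric acid neutral loss here, or water losses may point to the wrong residue.
7. Quantify confidently localized sites, normalize the intensities and calculate each volunteer's log fold changes.
8. Perform kinase-substrate enrichment against all quantified sites, correct for multiple testing and report how many substrates support each kinase.

Many added spectra will repeat peptides you would have found anyway, so expect a smaller increase in substrate coverage. Support for this approach is also narrow, and concerns identification rather than site accuracy. Search a few biopsies conventionally as well, compare the numbers of confidently localized sites, and examine the backbone and remainder ions behind any new site that drives a kinase's rank.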